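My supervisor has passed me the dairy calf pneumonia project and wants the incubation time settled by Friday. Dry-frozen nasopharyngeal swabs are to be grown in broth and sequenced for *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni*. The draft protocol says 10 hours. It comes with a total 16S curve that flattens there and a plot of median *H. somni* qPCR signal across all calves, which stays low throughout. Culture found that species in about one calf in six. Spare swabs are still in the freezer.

With only one calf in six positive, that median mostly describes calves without *H. somni*. It could stay low while every positive swab climbs. The 16S plateau cannot settle the matter either, since early growers such as *M. haemolytica* dominate it. Nor will I assume that the lack of CO₂ and supplements prevents growth, because *H. somni* can increase from swabs without them.

I will replot the existing values by culture status, then run positive and negative spares. Each gets 14 mL of brain heart infusion plus 1% glucose, an air-permeable cover and vigorous stirring at 35°C. I will collect 1 mL pellets at 0, 8, 10, 12, 14 and 16 hours and assay equal DNA inputs for each species and 16S.

The protocol will specify whichever hour puts all three targets jointly highest in their own positives, provided those separate from the negatives. I expect about 14 hours, with severalfold more *H. somni* than at 10. That expectation has little data behind it, so our own curves will decide.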